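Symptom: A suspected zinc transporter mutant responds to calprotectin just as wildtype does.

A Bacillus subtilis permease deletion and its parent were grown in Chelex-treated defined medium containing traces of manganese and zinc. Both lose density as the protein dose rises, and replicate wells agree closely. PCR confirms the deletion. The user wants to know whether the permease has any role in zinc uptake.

Overlapping curves can arise when calprotectin depletes manganese along with zinc. The parent then starves despite its working zinc transporter, concealing the mutant's disadvantage.

Remedy: Make 25 µM manganese with no added zinc the standard condition for the entire 0–400 µg/mL series. This outstrips the protein's manganese capacity, leaving only zinc scarce. Normalize each strain to its protein-free wells. An uptake defect should appear as greater sensitivity that 25 µM zinc reverses.

Caution: Outcomes vary among laboratories. Check dose range, timing and manganese tolerance on a trial plate.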